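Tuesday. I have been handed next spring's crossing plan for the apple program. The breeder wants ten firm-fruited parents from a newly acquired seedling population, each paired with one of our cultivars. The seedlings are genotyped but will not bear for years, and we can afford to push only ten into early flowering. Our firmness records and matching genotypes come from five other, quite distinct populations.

This gap exists because leaves yield DNA long before trees yield fruit. My crosses therefore depend on ranking within an unseen population.

I'll choose parents by intercept-only genomic BLUP on design-adjusted firmness, keeping genetic population differences. A fixed population term would probably weaken that ranking, and fixed principal components could occasionally ruin it, while random folds looked fine.

The evidence isn't unanimous, so first I'll omit each measured population wholesale and compare models by prediction-phenotype correlation within it. After checking average and worst losses, I'll add only terms that help consistently.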